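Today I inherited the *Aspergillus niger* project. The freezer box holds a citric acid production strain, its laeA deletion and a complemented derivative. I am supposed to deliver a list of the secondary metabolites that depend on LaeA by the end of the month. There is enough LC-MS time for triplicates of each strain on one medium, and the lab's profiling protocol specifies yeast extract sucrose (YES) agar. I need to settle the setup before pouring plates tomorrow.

Each peak I measure will be the product of a genotype and a medium together. A deletion removes a peak only if the parent makes the compound and still needs LaeA to make it under those conditions. YES is excellent on the first count but unreliable on the second, because it lets the mutant go on making asperrubrol, atromentin and JBIR86. By following our protocol, I could miss something like half of the affected compounds.

I will therefore pour Czapek yeast autolysate (CYA) agar, where those three do require LaeA. The price is only slightly narrower coverage.

The plates get seven dark days at 25 °C. I will extract three plugs from each with ethyl acetate, dichloromethane and methanol, evaporate, and inject in methanol. Gains count as well as losses, provided complementation reverses them. I should record pH too, since weaker acidification could shift metabolites indirectly.

My list must say "on CYA." The bypass is documented in just one lineage, so a later YES run would tell me whether ours shares it.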